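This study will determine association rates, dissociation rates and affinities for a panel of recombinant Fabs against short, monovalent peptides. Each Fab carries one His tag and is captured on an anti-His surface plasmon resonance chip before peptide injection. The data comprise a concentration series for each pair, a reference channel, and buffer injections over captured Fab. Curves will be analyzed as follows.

After subtracting reference and blanks, we will look for sagging association or negative tails that grow with concentration. Peptide binding can apparently release Fab, which peptide-free blanks cannot correct, and slight Fab loss badly distorts a light peptide's signal. Unaffected series will receive global 1:1 fits. Otherwise, after excluding reference binding, we will fit association, cut before the downturn, to R = Req × (1 − exp(−kobs × t)), taking ka from the slope of kobs against concentration. Dissociation will be fitted separately to R = A × exp(−kd × t) + offset, allowing negative offsets. Because this correction is unvalidated, we will check KD = kd/ka across fitting windows.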